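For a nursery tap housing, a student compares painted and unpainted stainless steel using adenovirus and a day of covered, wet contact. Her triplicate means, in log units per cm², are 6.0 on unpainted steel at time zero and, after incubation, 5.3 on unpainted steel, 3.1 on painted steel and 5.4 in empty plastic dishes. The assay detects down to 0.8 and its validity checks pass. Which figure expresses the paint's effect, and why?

Surviving fractions multiply, so losses add on a log scale. Every final titre therefore equals the starting titre, minus background decay, minus the loss caused by that surface.

Subtracting the painted titre, C, from the unpainted titre, U, cancels the shared start and decay. This leaves U − C = painted-surface loss − steel loss. The standard reduction thus equals the painted surface's own effect only when steel contributes little. When bare metal removes several logs, as steel filter can with a coronavirus kept wet, the subtraction can make a good coating look useless, and a short drying test is needed.

Inert plastic experiences background decay alone, so its titre, P, gives steel loss = P − U. Here that is 5.4 − 5.3 = 0.1 log, which is negligible. All titres also sit well above the detection limit, so no difference is cut short.

She can use the ordinary formula without further testing: U − C = 5.3 − 3.1 = 2.2 log. She should report this, with its replicate spread, as the reduction in recoverable adenovirus after 24 hours of wet contact.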